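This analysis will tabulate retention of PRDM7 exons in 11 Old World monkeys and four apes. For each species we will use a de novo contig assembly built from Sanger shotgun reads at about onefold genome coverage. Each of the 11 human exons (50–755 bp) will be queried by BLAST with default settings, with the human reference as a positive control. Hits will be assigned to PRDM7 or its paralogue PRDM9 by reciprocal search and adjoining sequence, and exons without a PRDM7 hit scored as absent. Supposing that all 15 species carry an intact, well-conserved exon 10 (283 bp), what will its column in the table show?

I'll follow exon 10 from the chromosome to the table. It starts intact, the DNA is sheared, and it then has to land in a fragment that happens to be cloned and read. At onefold coverage, each base has a probability of e⁻¹, about 37%, of never being read. Conservation gives it no advantage in that lottery.

BLAST needs only part of it, which helps. Assuming reads of roughly 700 bp and a required overlap of 50 to 100 bp, I estimate about a 30% chance that no read samples it usefully. That already removes four or five of the 15 species. If it lands in a lone read, it may also be discarded when contigs are built.

Having survived that, it must be recognised as PRDM7. Its PRDM9 counterpart is very similar, so the assembler may merge the two, or leave too little flanking sequence for assignment. Reciprocal searching helps with adequate contigs, but cannot recover missing sequence. My human control will pass regardless, because that reference is essentially complete.

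I therefore expect a patchy column, with roughly eight to eleven species scored present and four to seven falsely scored absent, possibly more if paralogue assignment is difficult. The blanks will be scattered largely without regard to phylogeny and could resemble repeated independent losses. I would label them "not recovered", search the raw reads, and check the remainder by PCR and sequencing or against deeper assemblies. I would score a loss only where continuous PRDM7 sequence spans the expected position and lacks the exon.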